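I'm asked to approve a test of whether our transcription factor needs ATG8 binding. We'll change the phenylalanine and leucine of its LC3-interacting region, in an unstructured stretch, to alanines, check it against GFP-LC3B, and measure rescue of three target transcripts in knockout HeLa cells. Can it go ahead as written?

I'm being asked to accept a mostly intact molecule as a null. If it works even partly, an undemanding process may never notice the damage. Mouse gene traps can mislead that way: the insertion spares retinal cells that a real deletion affects, probably because some functional product still gets made.

Our alanines might be the trap, and our transcripts the spared cells. I'd see rescue and wrongly write off ATG8.

I know of it in only one protein, but a double-alanine mutant can shed LC3B and still bind most other paralogs and function normally. I'll request a parallel deletion, from one residue before the phenylalanine to eight after it, avoiding localization signals. Both mutants will go against all six ATG8s and into the rescue. I'll call neither binding-deficient until it's normally expressed and every wild-type ATG8 interaction is strongly reduced.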